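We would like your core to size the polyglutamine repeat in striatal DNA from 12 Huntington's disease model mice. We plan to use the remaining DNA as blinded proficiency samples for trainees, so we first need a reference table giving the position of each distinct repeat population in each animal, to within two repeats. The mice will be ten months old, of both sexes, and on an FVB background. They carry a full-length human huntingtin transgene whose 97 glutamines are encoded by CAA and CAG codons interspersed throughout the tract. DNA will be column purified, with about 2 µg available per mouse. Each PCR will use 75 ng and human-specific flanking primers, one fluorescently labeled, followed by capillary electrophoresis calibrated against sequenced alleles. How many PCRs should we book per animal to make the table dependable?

The number depends on whether each striatum holds one repeat population or many. Ten-month-old striatum with a long, pure CAG tract would be highly mosaic, and resolving rare lengths could take many small-pool reactions. However, somatic expansion depends on uninterrupted CAG runs forming slipped structures. Your tract has CAA codons throughout, as in BACHD mice, so it should remain stable regardless of age, sex or the FVB background.

Could one reaction sample too few molecules? At about 6 pg per diploid genome, 75,000 pg ÷ 6 pg gives 12,500 genomes, ample for any substantial population.

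Could the assay create or hide a population? Human-specific primers exclude mouse huntingtin, and the interruptions also suppress polymerase stutter. The transgene may have several integrated copies, but identical copies will give one peak, while any differing appreciably in length should appear separately in the same trace. The tract is only 97 × 3 = 291 bases plus flanks, so dropout is unlikely.

Could sizing miss your tolerance? Two repeats is 2 × 3 = 6 bases, and capillary precision at this length is normally better than one base. Repetitive DNA can migrate anomalously, but your calibration against sequenced alleles addresses that, and extra PCRs would not correct a systematic offset anyway.

Book one PCR per animal, 12 in all. I am highly confident that each mouse will show a single population at or very near 97 glutamine codons. The table should therefore be dependable, although your trainees will probably receive 12 samples with the same correct answer.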